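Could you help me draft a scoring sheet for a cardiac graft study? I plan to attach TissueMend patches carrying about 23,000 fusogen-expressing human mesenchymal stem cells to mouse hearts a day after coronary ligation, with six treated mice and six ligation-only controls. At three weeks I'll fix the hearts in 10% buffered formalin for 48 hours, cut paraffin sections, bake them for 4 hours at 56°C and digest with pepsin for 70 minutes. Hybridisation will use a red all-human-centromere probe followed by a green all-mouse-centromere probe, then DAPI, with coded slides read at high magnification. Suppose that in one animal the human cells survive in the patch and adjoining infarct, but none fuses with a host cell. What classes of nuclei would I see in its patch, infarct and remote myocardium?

I'll follow one human cell. It sits in a collagen patch, endures poor oxygenation for the first few days, and perhaps crawls into the infarct while mouse macrophages, fibroblasts and vessels move the other way. If it never fuses, its nucleus still holds only human centromeres at three weeks. Formalin fixes that arrangement, baking sticks the section down, and pepsin opens it to the probes. None of these steps gives it mouse chromosomes, although sectioning or uneven digestion may leave it without signal.

Could its mouse neighbour pick up red and look like a hybrid? Human alpha satellite and mouse centromeric satellites differ enough that stringent washing should leave little cross-binding. Collagen, blood breakdown products and lipofuscin do fluoresce, but mostly outside nuclei and across several channels. To fool me, they would have to produce discrete, red-only spots within a DAPI outline, which should be rare.

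My cell might also lie over a mouse nucleus in the crowded infarct. That could give an occasional apparent double, but focusing through the section should separate the two outlines.

So I'd expect red-only human nuclei and green-only infiltrating mouse nuclei in the patch, mostly green-only nuclei with some red-only ones in the adjoining infarct, and green-only nuclei in remote myocardium. There should be no true dual-labelled nuclei anywhere. For each region, I'd give the sheet columns for human-only, mouse-only, dual, no signal and overlapping or unscorable. I'd reserve dual for distinct red and green spots inside one nuclear boundary, confirmed through focus, and use the ligation-only infarcts to set the background for false red signal.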